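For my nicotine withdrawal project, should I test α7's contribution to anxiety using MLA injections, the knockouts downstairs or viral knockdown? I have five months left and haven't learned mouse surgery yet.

I'd use the knockouts if enough adults and wild-type littermates are available now. MLA needs no surgery, fits into five months, and leaves the development of dependence alone, but it enters the brain poorly, so unchanged anxiety could just mean too few receptors were blocked.

- Induce dependence without surgery by giving nicotine in drinking water, ramping to 200 µg/mL free base in 2% saccharin for about four weeks, with saccharin controls. If a colleague can implant minipumps, about 24 mg/kg/day for 14 days gives more consistent exposure.
- Pilot the withdrawal effect first, testing about 24 hours after stopping nicotine. You need a reliable anxiety increase before trying to change it.
- Then cross nicotine or control with genotype, using about 12 to 15 mice per group. Check that both genotypes drink similar amounts.
- Choose one primary measure, such as open arm time in the elevated plus maze, and check locomotion in an open field. Score blind and use the maze only once per mouse, since repeat exposure changes the behavior.

Losing α7 could worsen or relieve anxiety, so set the lighting to leave room in both directions, with controls spending roughly a quarter of their time in the open arms.

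Lifelong loss allows compensation and can't separate developing dependence from expressing withdrawal, so a blocker is a good second experiment or fallback. I'd try NS-6740, which enters the brain well and desensitizes α7, at 10 mg/kg s.c. against vehicle, 40 minutes before testing. MLA (3 mg/kg i.p., 20 minutes before) works in some setups and a positive result is informative, but higher doses become less selective. With either, check brain occupancy by ex vivo radioligand binding before trusting a negative. Giving a blocker while mice are still on nicotine asks a different question, namely whether α7 blockade precipitates withdrawal.

Viral knockdown is best for identifying a brain region, but learning surgery, waiting for expression and validating it would use most of your time, so I'd skip it.

Ask about knockout numbers this week, because breeding a cohort would take at least three months. Allow six weeks for the pilot and eight for the main study, leaving the rest for analysis and writing. If spontaneous withdrawal is too weak, switch to minipumps, and check now that your animal protocol covers both routes.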